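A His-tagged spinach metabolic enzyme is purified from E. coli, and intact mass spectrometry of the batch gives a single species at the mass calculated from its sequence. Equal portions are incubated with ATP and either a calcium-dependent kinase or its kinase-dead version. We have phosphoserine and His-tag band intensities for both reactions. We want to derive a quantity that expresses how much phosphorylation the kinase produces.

Begin with what makes a band. In the linear range, the phospho-signal is P = aN(h + k) + bN. Here N is the amount of enzyme loaded, h is the phosphate already present per molecule, k is the phosphate added, a is the antibody response and b is nonspecific binding. The tag signal is T = cN. Dividing removes loading:

R = P/T = [a(h + k) + b]/c.

The term h can matter because bacterial Ser/Thr kinases may modify a recombinant protein. Any target sites they fill are unavailable, which shrinks k. Such a preparation needs phosphatase treatment before the kinase's full effect can be seen.

Each phosphate, however, adds about 80 Da, and this batch has only its calculated mass. Thus h is effectively zero, and pretreatment is unnecessary. Since k is zero in the kinase-dead reaction,

R(active) − R(dead) = ak/c.

Use the enzyme as purified and calculate this ordinary difference across replicate reactions. It is a relative measure of the phosphate added. It does not give absolute occupancy, because a and c are uncalibrated.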